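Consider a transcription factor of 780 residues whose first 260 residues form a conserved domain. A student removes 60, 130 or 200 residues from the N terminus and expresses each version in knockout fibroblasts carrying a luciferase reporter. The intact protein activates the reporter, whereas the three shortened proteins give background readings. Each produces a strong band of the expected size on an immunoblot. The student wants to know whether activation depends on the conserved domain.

Such results arise either because the domain is needed or because each cut leaves a broken piece that disables the protein. Blots cannot distinguish these causes, since they do not report folding. A longer deletion may therefore work where shorter ones failed. Remove the entire domain, trying endpoints near residues 260, 270 and 280, and measure activation as a percentage of wild type after subtracting the empty-vector background. Reproducible recovery, even if partial, shows that the domain is dispensable in this assay. Until the remainder is tested alone, the requirement is unresolved.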